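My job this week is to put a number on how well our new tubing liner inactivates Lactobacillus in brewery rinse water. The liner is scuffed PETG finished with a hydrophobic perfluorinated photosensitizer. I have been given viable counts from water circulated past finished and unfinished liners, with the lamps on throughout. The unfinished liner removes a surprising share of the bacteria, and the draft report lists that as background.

I need a finished liner run with the lamps off. The fluorinated finish may nearly abolish sticking to scuffed plastic, in which case deducting that "background" would understate the kill. Evidence across organisms is thin, so I must measure it.

I will run both liners lit and dark in matched triplicates, using L = log10(initial count / final count). My answer is [L(finished, lit) − L(finished, dark)] − [L(unfinished, lit) − L(unfinished, dark)]. If the finished dark loss is negligible and the unfinished runs agree, I credit essentially everything to photosensitization.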